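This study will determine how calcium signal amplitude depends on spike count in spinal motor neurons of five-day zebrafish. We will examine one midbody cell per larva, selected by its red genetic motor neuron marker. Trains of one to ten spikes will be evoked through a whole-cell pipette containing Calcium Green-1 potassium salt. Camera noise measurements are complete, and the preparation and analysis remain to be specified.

Most people would first remove the overlying muscle to reach the cord, and that is appropriate here. Preserving muscle matters when bath-applied AM dye must load motor neurons selectively, apparently through their peripheral axons. Our indicator enters an identified cell through a pipette, which needs access to the soma.

We will therefore expose the cord under anesthesia, patch as usual, and let the dye equilibrate. After background subtraction, we will calculate ΔF/F = (F − F0)/F0, taking F0 from ten resting frames, and plot each cell's peak response against spike count.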